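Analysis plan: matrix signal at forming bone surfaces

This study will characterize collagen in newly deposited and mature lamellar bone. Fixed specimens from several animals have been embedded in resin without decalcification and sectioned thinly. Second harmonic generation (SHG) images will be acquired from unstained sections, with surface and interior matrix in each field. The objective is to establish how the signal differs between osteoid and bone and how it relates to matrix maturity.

Regions will be defined by registering each SHG image to a mineral map of the same section. Assigning the strongest signal to mature bone would probably reverse the labels, because deep unmineralized osteoid is expected to be brighter despite its much lower fibril content. Early molecular ordering, together with attenuation by mineral, may explain this.

Gain will be set on the brightest surface band. Calcium and phosphorus maps will then be acquired and aligned by osteocyte lacunae. Consecutive sections will not be substituted, as the band is only about 8 µm wide. Bordering matrix with SHG and little or no mineral will count as deep osteoid if its birefringence is continuous with the lamellae. The mineralization gradient will be analyzed separately.

The outcome will be (osteoid intensity − background)/(bone intensity − background) for adjacent, similarly oriented regions. We anticipate a ratio above one, but prior evidence is sparse, so its size will be estimated across animals. Fibril content will be assessed independently by transmission electron microscopy.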